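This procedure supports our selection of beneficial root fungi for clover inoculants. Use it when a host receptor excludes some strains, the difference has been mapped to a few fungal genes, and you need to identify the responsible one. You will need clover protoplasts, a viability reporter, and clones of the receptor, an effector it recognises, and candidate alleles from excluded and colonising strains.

1. Test each allele with receptor plus recognised effector from the outset. Mapping misses effectors shared by all strains, so the locus may encode a suppressor, detectable only when there is death to prevent.
2. Compare with receptor plus effector at the same doses. Rescue by only the colonising allele indicates suppression.
3. Test each allele with receptor alone too. Suppression of this kind is unproven in mutualists, and death from only the excluded strain's allele indicates recognition.
4. Include receptor-only and receptor-free wells, because baseline shifts can mimic either result.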